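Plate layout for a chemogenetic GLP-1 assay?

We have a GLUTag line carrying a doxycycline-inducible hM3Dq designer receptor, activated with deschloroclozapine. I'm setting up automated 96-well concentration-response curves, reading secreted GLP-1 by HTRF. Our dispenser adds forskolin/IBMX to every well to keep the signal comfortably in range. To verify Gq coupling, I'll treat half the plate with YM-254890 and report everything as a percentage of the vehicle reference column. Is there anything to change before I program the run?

Change what the dispenser adds: use 300 nM phorbol 12-myristate 13-acetate (PMA). GLUTag cells secrete less in response to forskolin/IBMX when YM is present, whether or not a designer receptor is expressed. The suppression is strong at 3 µM and persists at 100 nM. Because less hormone leaves the cells, HTRF will report it just as an ELISA would. Against a shared vehicle column, your entire YM curve would sink and look like receptor blockade.

PMA works downstream of Gq and escapes this effect. It gives around a fourfold rise over two hours in 1 mM glucose, which should help with your signal range.

1. Establish the inhibitor dose on a calcium plate. Preincubate for 15–30 minutes, titrate from about 100 nM, and pick the lowest concentration that blocks nearly all the ligand response. Calcium responses to 15 mM KCl should be preserved.

2. Try one ligand curve on top of PMA. A receptor that signals through protein kinase C may add little to it. If the curve is flat, try 50 mM KCl, which is largely spared, although the evidence is thinner. Should you have to return to forskolin/IBMX, seek genetic confirmation.

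3. Give each half of the plate its own basal wells, PMA-only wells and ligand series. Do this for induced and control cells.

4. Convert the signals to GLP-1 concentrations and compare the PMA-only wells between halves. Proceed only if YM spares them. No normalization fully fixes a badly suppressed reference.

5. At each ligand concentration, compute 100 × (PMA with ligand / PMA only − 1) within the same half. A curve that YM flattens across independent runs supports Gq coupling.

6. Check Gi/o on a companion plate with 100 ng/mL pertussis toxin overnight and a 1 µM somatostatin control. Your original forskolin/IBMX mix suits that plate.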